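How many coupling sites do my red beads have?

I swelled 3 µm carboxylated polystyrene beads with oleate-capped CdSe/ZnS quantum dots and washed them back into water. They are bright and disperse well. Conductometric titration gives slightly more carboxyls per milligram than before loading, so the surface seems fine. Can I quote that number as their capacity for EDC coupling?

Best answer: No. These dots collect at the surface, probably blocking carboxyls while their oleate adds titratable groups. Capacity can fall to about a third even as titration rises. Evidence is limited, so measure your loaded beads alongside unloaded ones, in replicate.

Activate with EDC/sulfo-NHS, couple a saturating dose of the cleavable amine N-APPA, and wash thoroughly. Release its 2-thiopyridone with 4 mM TCEP for 45 minutes. Pellet, wash twice, and read the pooled supernatants at 343 nm. Capacity in nmol/mg is 10⁶ × blank-corrected absorbance × volume (mL)/[8,000 × path (cm) × bead mass (mg)].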